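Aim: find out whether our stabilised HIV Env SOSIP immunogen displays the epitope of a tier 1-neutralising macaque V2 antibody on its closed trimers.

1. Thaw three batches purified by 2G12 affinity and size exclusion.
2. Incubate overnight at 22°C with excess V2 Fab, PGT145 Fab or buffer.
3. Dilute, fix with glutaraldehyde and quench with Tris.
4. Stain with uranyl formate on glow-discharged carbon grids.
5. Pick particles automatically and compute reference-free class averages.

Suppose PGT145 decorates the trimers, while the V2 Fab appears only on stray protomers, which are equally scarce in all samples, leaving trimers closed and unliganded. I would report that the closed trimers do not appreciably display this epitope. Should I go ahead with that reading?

The main question is whether the Fab could have bound closed trimers without leaving visible complexes. An antibody that neutralises only tier 1 viruses may capture a briefly exposed epitope and pull the trimer apart, so decorated protomers could be the remains of trimers that did bind. Overnight incubation with excess Fab would give this ample opportunity. However, it should raise the number of protomers above that in the buffer sample. They are equally scarce throughout, which points to binding of material that was already dissociated.

An inactive Fab, or an epitope missing from this Env sequence, would also leave trimers bare. The decorated protomers argue against both. Glutaraldehyde can modify lysines in V2, but it is added after binding and should help retain complexes in the acidic stain. Very weak complexes might be lost on dilution, although the survival of Fab on protomers shows that binding to the exposed epitope withstands this handling.

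Purification could mislead if it had selected one apex conformation, but 2G12 recognises outer-domain glycans and is largely indifferent to apex opening. PGT145 binding separately supports a properly assembled, closed apex. Finally, averaging could hide rare or flexible complexes. A Fab of roughly 50 kDa is normally visible in negative stain, however, and substantial occupancy should leave extra density or disturbed trimer classes. Rare binding remains compatible with the word "appreciably".

Go ahead with the reading as planned. The risk of having missed substantial binding appears low, and it can be said with fairly high confidence that the closed trimers do not appreciably display this epitope under the conditions tested.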